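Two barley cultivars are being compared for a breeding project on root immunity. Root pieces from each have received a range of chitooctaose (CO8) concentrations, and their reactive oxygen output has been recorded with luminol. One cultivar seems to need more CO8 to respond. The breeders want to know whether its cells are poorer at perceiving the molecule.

The usual approach compares EC50 values fitted against applied dose, which assumes that CO8 survives equally well on both cultivars. Yet roots release chitinases, and those of Medicago can consume roughly half the CO8 in 10 minutes.

Below enzyme saturation, dC/dt = −kC, with k set by chitinase activity per unit volume. Given equal starting doses, cultivars A and B experience a concentration ratio of exp(−(kA − kB)t). Faster digestion can thus mimic poorer perception. Rescaling by average exposure fails, since the response peaks early and some fragments still signal.

The ratio approaches one as both rate constants shrink. Therefore, soak equal amounts of tissue in 1 mM acetazolamide for 30 minutes, then maintain that concentration during stimulation. For Medicago, this chitinase inhibitor prolongs CO8 survival, boosts reactive oxygen output, and hastens and sensitizes calcium signaling.

Fit each cultivar's blank-subtracted curves with inhibitor and with matched solvent, allowing separate maxima. A gap that narrows suggests that digestion contributed. Protection is partial and needs confirming in barley, so track CO8 by mass spectrometry before attributing any remaining gap to perception.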